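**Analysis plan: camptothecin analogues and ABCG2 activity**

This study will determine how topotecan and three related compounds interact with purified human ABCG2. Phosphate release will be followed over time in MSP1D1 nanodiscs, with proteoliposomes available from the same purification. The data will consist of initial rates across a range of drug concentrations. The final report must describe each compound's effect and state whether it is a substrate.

Most analysts would divide by the vehicle rate and call increases substrates and decreases inhibitors. That would misclassify topotecan, which is transported and stimulates in liposomes, yet depresses the faster nanodisc baseline. Slower closure around a bulky molecule is the likely explanation. We will not treat that baseline as an upper limit either, because the smaller estrone-3-sulfate exceeds it.

1. Each preparation will include vehicle, estrone-3-sulfate and a reference inhibitor. All tests will be two-sided.
2. Each membrane format will be fitted separately to v = v_empty + f × (v_loaded − v_empty), approximating the drug-bound fraction as f = [drug]/(K + [drug]), with K the half-effect concentration. The loaded rate may fall below the empty rate.
3. Absolute rates will accompany all ratios, and opposite signs between formats will not justify excluding data.
4. Substrate status will depend solely on directly measured, ATP-dependent transport.

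Support for the reversal remains limited, so directions must reproduce in a separate reconstitution. We will not predict the analogues' behavior from size, or attribute differences to the scaffold unless lipids and sterols match.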